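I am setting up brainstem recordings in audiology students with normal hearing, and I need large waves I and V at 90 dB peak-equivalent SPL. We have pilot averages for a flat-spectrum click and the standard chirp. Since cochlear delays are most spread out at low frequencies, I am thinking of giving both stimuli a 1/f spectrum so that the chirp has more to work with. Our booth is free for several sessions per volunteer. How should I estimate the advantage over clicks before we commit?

The usual estimate takes click responses from different cochlear regions, shifts them into alignment and adds them. Its flaw is that each region keeps its size, whereas a loud chirp also shrinks basal responses.

The probable cause is that intense low frequencies excite the base too. A click delivers that drive together with the base's own frequencies, but a chirp staggers the two. Your pink spectrum would strengthen the off-frequency drive. Expect the highest band to lose roughly a third with pink and very little with white, while the lowest band gains around 40% with either. Pink should thus give less benefit even for wave V, and little or none for wave I. I would favor white and check as follows.

1. Build a click and chirp for each spectrum, matched in magnitude spectrum and energy. Have the chirp compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record all four at your intended level, in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Including the masked chirps matters most, because only they can expose the loss.
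3. Subtract successive responses to isolate bands. The 0.5 kHz masked response is itself the lowest band.
4. Align click and chirp within each band. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusting to your latencies.
5. Compute 100 × (chirp − click)/click and bootstrap over volunteers. Reliably negative basal values show something beyond synchronization. Check that the band pattern explains your broadband gains.
6. If wave I disappoints, hold off retuning. First check whether the I–V interval falls steadily with band frequency, and whether aligning bands on average wave-I rather than wave-V latencies enlarges it. Neither is likely.

These sizes rest on limited evidence at one level, so let your own measurements decide.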